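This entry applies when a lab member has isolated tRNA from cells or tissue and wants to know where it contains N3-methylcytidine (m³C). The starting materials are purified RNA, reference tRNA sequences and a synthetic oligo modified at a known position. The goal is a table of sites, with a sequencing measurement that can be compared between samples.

1. Mix in the oligo before 3′ adapter ligation, so that it undergoes the same handling.
2. Incubate two-thirds with AlkB D135S (25 °C, two hours) to erase the methylation. Keep the rest as untreated replicates.
3. Choose ProtoScript II. Although derived from M-MuLV, it traverses m³C and frequently inserts the wrong base. Picking HIV-1 RT for its low fidelity, or RT-1306 for its m¹A performance, relies on properties that need not transfer.
4. Extend in the supplied buffer with 1 mM dNTPs and 10 mM DTT (42 °C, one hour, then 35 °C, 16 hours). The long incubation is a precaution of uncertain value.
5. Join the second adapter to the cDNA to capture stalled products.
6. Score the oligo as mutated read-throughs over all reads reaching the site, counting stops. Use this to assess alternative enzymes, since their order is not established across sequences or optimized buffers.
7. Initially accept cytidines with at least 20 reads, 20% mismatches and a 50% reduction after AlkB, to exclude noise. Confirm new sites independently, and treat uncalibrated rates as relative.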